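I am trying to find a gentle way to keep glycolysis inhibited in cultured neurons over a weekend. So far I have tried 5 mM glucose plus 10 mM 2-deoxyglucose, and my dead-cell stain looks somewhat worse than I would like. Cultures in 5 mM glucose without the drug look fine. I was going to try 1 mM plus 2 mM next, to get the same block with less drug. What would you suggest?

Move upward, to 10 mM glucose plus 20 mM 2-deoxyglucose. Keeping the proportion constant does not keep toxicity constant, and your weakest mixture would probably be the deadliest. Neurons that cope with a modest glucose supply can run short once the inhibitor competes for it.

Run 10/20 beside 5/10 mM for the whole weekend, giving each a control with identical glucose and mannitol instead of inhibitor. Score dead nuclei over total nuclei, and accept only a mixture that matches its control. Repeat with another preparation, since the exact boundary is uncertain.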